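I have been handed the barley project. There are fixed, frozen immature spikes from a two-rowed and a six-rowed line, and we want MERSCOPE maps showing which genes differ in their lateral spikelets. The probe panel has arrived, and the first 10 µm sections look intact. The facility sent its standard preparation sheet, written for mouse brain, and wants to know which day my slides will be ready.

The sheet's endpoint is transparency, which barley may never reach, since protease and detergent should leave its walls behind. Young wheat spikes give good data while still visible. I will therefore book by the clock and approve slides by fluorescence, because background is what obscures transcripts.

I need a baseline before hybridization, taken at 10× in the DAPI channel with illumination noted. Then I will photobleach for 3–8 hours in 70% ethanol, going longer if an identically exposed picture stays bright. Once hybridized and embedded, the sections get one day of proteinase K in clearing buffer at 47 °C. Clearing buffer alone at 37 °C covers the one to four days until my booking. Visible tissue earns no second digestion.

That morning I will recheck the unstained sections, adding 3 hours of bleaching if needed. Reduced background, successful DAPI and PolyT staining, and distinct nuclei mean I load.

Carrying this over to barley is an assumption. I will mount spares and compare my pictures with the first run's blank barcodes and marker patterns.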